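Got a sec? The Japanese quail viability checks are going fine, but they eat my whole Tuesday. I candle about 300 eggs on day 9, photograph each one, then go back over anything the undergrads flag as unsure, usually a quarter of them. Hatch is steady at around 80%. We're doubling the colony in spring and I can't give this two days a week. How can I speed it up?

Stop photographing every egg and stop rechecking the unsure ones. With hatch steady at 80%, those 75 second looks probably change very little, and a doubtful egg can simply stay in. Have the undergrads pull only obvious clears and anything cracked or weeping, pencil a mark on the doubtful ones, and record counts per tray.

Then candle by the tray. In a dark room, put the eggs over a bright LED panel with an opaque mask that has a hole under each egg. Clears glow and developing eggs stay dark, so you only handle the few you remove. Try it alongside your current method for one batch, and open the rejects to confirm that no live embryos are being pulled. After that, spot checking about 20 eggs a week should do.

If you don't need the day 9 figure itself, candle at transfer on day 14 or 15, when you're handling the eggs anyway. Opening the clears and unhatched eggs will still give you approximate fertility and stage of death. If a protocol requires images, take one labelled photo per tray.

Load the trays by breeder pen, so that your counts also show up any fertility problem as the colony grows.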